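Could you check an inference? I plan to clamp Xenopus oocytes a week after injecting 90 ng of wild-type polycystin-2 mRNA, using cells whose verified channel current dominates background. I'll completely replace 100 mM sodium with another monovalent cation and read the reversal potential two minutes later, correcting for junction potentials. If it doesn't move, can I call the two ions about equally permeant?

You would be accepting "no change" after a brief wait, which is risky whenever an effect needs time to accumulate. A reactive bone ceramic can pass a one-hour blood test and still rupture red cells overnight. Your channel has a slow stage of its own: at that dose, current is undetectable on days 3–5 and can be measured on day 7.

But your cells will already be through that stage. What remains is the response of open pores to an ion gradient, and their reversal potential follows as soon as the solution at the membrane changes. This is the ordinary setting for a quick substitution measurement.

So yes, go ahead with the two-minute reading. Use P_X/P_Na = exp[F(E_X − E_Na)/RT], and report a zero shift as a permeability ratio of about one, within your measurement error.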